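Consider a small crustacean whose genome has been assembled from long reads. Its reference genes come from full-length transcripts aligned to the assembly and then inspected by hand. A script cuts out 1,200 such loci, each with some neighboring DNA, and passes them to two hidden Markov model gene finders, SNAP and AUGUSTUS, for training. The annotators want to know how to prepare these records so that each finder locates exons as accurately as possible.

Each record supplies a labeled gene and two flanks treated as intergenic. With N genes and flank length L, training sees about 2NL bases of background. Changing L leaves exons and splice sites untouched, which makes any customary value look harmless.

Yet going from 250 to 1,000 quadruples the background sample and reaches different DNA, possibly including unannotated genes. Candidate exons compete against the background model, so their fate can change too. This mechanism is plausible but unproven.

Finders estimate and use that model differently. Accuracy must therefore be written A(p, N, L), for program p, and maximized over L separately for each p. For SNAP, L can be worth around ten exon points, rivaling a severalfold change in N. That tells us nothing certain about AUGUSTUS.

To find each maximum, fix the genes, export at L = 250, 500 and 1,000 with corrected coordinates, and train every combination. Predict along chromosomes, scoring only within the start-to-stop spans of separate tuning genes. With C exactly matched exons, R reference exons and P predicted exons, sensitivity is C/R and specificity is C/P.

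Verify each winner by resampling, then test once on a reserved chromosome. Since A also depends on N, repeat when N grows.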